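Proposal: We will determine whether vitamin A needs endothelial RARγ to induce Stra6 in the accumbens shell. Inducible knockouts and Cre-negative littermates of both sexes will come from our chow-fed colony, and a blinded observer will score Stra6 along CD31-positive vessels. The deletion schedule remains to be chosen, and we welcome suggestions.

Review: These animals will meet the stimulus during rearing, long before the test. Routine husbandry can leave a physiological mark that later standardisation doesn't remove. Nematodes raised at 24°C instead of 20°C, for instance, largely fail to form certain stress granules in the gonad after an identical heat shock, possibly through acclimation.

Here the mark would be extra signal. Chow supplies enough vitamin A to induce Stra6, and much of that staining survives for weeks without the receptor, probably as protein made earlier. You could end up reporting compensation by other receptors where there is little.

I suggest keeping Stra6 low until RARγ is gone, and then inducing it. Withhold vitamin A from embryonic day 14 onward, since liver stores may defeat a start at weaning, and monitor the pups' health. Inject both genotypes with tamoxifen at four weeks, 2 mg daily for three days. At five weeks, switch to a matched diet containing 14,000 IU/kg. One week restores control expression, so compare the genotypes at six weeks.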